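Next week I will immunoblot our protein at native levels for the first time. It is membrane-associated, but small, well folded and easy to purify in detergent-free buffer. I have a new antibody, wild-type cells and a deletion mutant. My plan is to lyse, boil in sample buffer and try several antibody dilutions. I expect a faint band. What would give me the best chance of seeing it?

Put unheated aliquots beside boiled ones on that very first gel. Boiling can make a faint membrane-associated protein undetectable, and easy solubility is no guarantee against it. Support for this is slim, so let your samples choose. After sonicating both cell types on ice with protease inhibitors, add reducing Laemmli buffer and halve each sample. Rest one half at room temperature for 10–15 minutes, give the other 5 minutes at 95 °C, and load equally and promptly. Pick whichever best shows a band missing from the mutant, then adjust antibody dilution.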